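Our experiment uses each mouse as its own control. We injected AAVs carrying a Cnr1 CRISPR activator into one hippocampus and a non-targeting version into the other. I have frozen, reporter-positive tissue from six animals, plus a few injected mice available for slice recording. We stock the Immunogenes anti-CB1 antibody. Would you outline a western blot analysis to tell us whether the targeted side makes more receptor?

Build the comparison around the faint band near 45 kDa, and settle that before unblinding. In cultured mouse neurons it rises roughly two- to fivefold upon activation. In well-transduced hippocampus, anticipate a little under a doubling. The prominent band near 33 kDa generally stays at baseline in both settings.

With such a modest effect, merging the bands could shrink the difference into ordinary blot noise, and the prominent band alone may show nothing. A knockout control offers no protection, because it establishes only that a signal depends on Cnr1.

Titrate pooled tissue lysate first to find linear conditions for each band. Run each animal's two sides in adjacent lanes and normalize for loading. Scale each band to its own mean on the non-targeting sides, then compare sides within animals. Show the paired values for 33 kDa alongside those for 45 kDa.

Reports from other groups are inconsistent, so check this in your tissue. Use the remaining mice to ask whether a CB1 agonist suppresses synaptic transmission more strongly on the targeted side.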